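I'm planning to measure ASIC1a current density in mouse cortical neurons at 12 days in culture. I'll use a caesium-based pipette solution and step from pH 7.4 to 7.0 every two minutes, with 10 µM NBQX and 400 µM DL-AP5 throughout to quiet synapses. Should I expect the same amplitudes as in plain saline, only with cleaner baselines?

Cumulative desensitization is the usual worry, but two minutes allows ample recovery. I'm more concerned that you're treating a background drug as silent. If it has its own effect on what you measure, that effect passes for biology, however reproducible the data. Sleep researchers meet this with ivermectin: given to silence engineered neurons, at high doses it keeps mice awake even without the engineered channel.

Your equivalent is DL-AP5. Its L-isomer, like glutamate, directly potentiates ASIC1a at pH 7.0, so expect larger currents and an inflated density.

Put 50 µM pure D-AP5 in every solution instead, keep the NBQX, and match pH within 0.02 units after adding them. Confirm the current's identity with ASIC blockade or knockout. You'll need that control in any later oxygen-glucose deprivation work too, because even clean blockers can raise glutamate and worsen ASIC-dependent death.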